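A yeast mutant bursts when warmed, unless sorbitol is added. It is also sensitive to a wall-targeting drug and constantly signals wall stress. All three signs suggest a weak wall, yet trapped glycerol can produce them all, probably by raising pressure against a reinforced wall. Each test reports strain, whatever its source, so one alternative explains the whole set.

**Exercise**

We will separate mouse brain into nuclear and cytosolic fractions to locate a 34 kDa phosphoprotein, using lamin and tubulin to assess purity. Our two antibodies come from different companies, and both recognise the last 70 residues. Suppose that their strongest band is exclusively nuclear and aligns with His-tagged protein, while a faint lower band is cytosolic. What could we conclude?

**Solution**

Only that something nuclear binds both antibodies. They inspect the same stretch of protein, and observations made through one route can all be fooled by one fault.

The antibodies correspond to the yeast's stress tests, and a protein resembling that stretch corresponds to the glycerol. If such a protein is present, we could place a cytosolic protein in the nucleus. Unlike the yeast signs, the size match has a separate weakness, since a tag can retard the standard beyond its added mass.

Supplier agreement and alignment with tagged protein can thus select a probable off-target above the real, fainter band. Test both candidates individually. Probe the fractions with an N-terminal antibody, and use untagged protein, beside an empty-vector control, as the position reference. Compare equal loads of wild-type and verified knockout brain with every antibody. Assign a compartment only to a band that follows depletion, appears with antibodies to both ends and fits the untagged position.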